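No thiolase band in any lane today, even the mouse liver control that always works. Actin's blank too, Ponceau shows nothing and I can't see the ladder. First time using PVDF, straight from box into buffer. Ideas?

The PVDF almost certainly never wetted. It's hydrophobic and, unlike nitrocellulose, needs alcohol before buffer or it binds very little protein. The missing ladder and blank Ponceau point to the transfer, so there's no reason to change your samples or antibodies.

Run a fresh gel and prepare a new membrane this way:

- Soak it in 100% methanol for 15 to 30 seconds, until it turns evenly translucent. Ethanol also works.
- Rinse it in water for a minute or two, then equilibrate it in transfer buffer for at least five minutes.
- Keep it wet during assembly and use your usual transfer settings. If opaque white patches appear, rewet it in methanol and equilibrate again.

The other possibility is a reversed sandwich or no current. Check that the membrane sits between the gel and the positive electrode, and that the power supply shows its usual current. If you still have today's gel, stain it with Coomassie. Full-strength bands mean little transferred, while an emptied gel means the protein left but wasn't captured. An unfixed gel with its ladder still visible is worth trying to transfer again before you stain it.

Next time, check the ladder and Ponceau before blocking, so a failed transfer doesn't cost you antibody. Today's membrane isn't worth reprobing.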